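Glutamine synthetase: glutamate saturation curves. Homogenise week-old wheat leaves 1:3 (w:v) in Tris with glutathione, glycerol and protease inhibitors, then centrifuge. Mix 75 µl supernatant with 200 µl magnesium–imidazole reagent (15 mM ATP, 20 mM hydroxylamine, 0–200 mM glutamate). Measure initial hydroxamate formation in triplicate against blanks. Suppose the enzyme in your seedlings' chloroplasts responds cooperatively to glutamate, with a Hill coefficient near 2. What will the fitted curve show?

The expected result is a sigmoidal curve, with a shallow foot at low glutamate, a steep rise around half-saturation and a plateau. The chloroplast isoform supplies most of the glutamine synthetase activity in young green wheat leaves, so its kinetics should dominate the extract. With a Hill coefficient of 2, the rate climbs from 10% to 90% of maximum over a ninefold range of glutamate, compared with 81-fold for a hyperbola.

Could dilution erase that behaviour? The stroma is crowded with protein, which favours the assembly of complexes. Homogenisation dilutes the tissue roughly fourfold, and taking 75 µl into 275 µl brings that to about fifteenfold, with the stromal contents diluted further still. For this to matter, cooperativity would have to depend on weak associations that come apart in the assay. Plant glutamine synthetase, however, is a stable oligomer that ordinarily stays assembled through purification and gel filtration. Its active sites lie between neighbouring subunits, so any enzyme that fell apart into monomers would stop contributing, lowering the plateau without changing the shape. Glycerol and magnesium also help to stabilise it. Every tube receives the same amount of extract, so dilution does not vary along the glutamate axis.

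The straightforward expectation therefore holds. The blank-corrected initial rates will give a sigmoidal curve, fitted better by the Hill equation than by Michaelis–Menten, with a coefficient near 2.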